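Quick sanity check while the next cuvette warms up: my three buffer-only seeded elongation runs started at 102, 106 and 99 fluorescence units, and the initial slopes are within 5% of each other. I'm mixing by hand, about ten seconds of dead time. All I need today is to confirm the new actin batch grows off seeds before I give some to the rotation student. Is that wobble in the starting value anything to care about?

No, that's normal. A few percent in starting fluorescence is expected from pipetting, cuvette position and hand mixing, and slopes within 5% are good agreement.

If you haven't already, run the next cuvette without seeds. Provided it stays nearly flat over the period when the seeded runs were climbing, the actin is growing off seeds and you can hand it over.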